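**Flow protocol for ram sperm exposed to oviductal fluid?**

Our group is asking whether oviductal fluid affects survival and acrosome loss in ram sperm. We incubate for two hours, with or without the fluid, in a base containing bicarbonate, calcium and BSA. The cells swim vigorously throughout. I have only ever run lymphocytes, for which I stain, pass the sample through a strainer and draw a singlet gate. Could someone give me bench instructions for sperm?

**Best answer**

Your strainer and gate would remove the very cells you care about. Motile sperm clump in that base, leaving a free population rich in dead ones. Viability can come out 20–30 points low and total acrosome loss too high. Breaking up clumps harms living cells, so the essential thing is to mark viability and fix before dispersing.

Keep incubations dark and at room temperature. For washing, prepare calcium- and magnesium-free PBS with 2 mg/mL BSA.

1. Read total motility on a spare portion of each sample.
2. Dilute roughly twentyfold into 1 mL of Dulbecco's PBS containing calcium and magnesium, aiming for one million sperm/mL.
3. Give the cells 30 minutes with 1 µL of fixable red amine-reactive viability dye.
4. Add 145 µL of 16% paraformaldehyde and refrigerate for six hours at most.
5. Spin, take up in 1 mL of wash buffer, and spin again.
6. Leave the cells in 200 µL of 1% Triton X-100 for 10 minutes. That high concentration helps separate them.
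7. Top up with 800 µL of wash buffer, spin, and take up in 133 µL of Accumax.
8. Stain for 10 minutes with 10 µL of FITC-PSA, titrating around 37.5 µg/mL final.
9. Add another 200 µL of Accumax and run.

Low red signal means the membrane was intact. Since the cells are now permeable, low PSA signal means the acrosome has reacted. Report intact, total reacted and live reacted percentages beside motility.

Support for this recipe is limited to short incubations of stallion sperm, so test it on your rams. In your most motile controls, integrity should fall no more than about four points below motility. If the gap is much wider, look for aggregates on a slide. A well-filled singlet gate proves little, because an entire clump registers as just one event.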